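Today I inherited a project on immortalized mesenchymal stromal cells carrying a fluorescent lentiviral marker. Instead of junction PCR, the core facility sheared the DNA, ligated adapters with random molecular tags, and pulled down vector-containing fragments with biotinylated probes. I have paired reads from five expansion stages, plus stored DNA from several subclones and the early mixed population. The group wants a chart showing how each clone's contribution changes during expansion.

Most people would start by trimming off the vector, keeping BLAT matches at 95% identity, and counting distinct fragment ends. I can see two ways for that to distort my chart.

Capture changes how the molecules are collected, but those spanning one junction still share neighboring genomic sequence. If our line differs from the reference there, they may fail as a group. I could lose the largest band on the chart and see nothing odd in what remained. Fragment ends are also finite. When a clone is large enough for independent molecules to share them, it is undercounted, and a correction may not close the gap.

My first step will be to store the tags before trimming and reject mismatches in any fixed anchor. I will select pairs crossing a vector junction, using the same vector end throughout, and map their genomic portions with BWA-MEM without a whole-read identity limit. Three genomic bases next to the vector must match exactly, and at least 60 must align. Anything overlapping a repeat also needs high mapping quality. I will report uncertain placements apart from the chart, since clustering them could invent a clone. Then I will merge sites within about seven bases and verify that the site count levels off there.

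Each band's height will be that site's distinct tags divided by the total across sites. I will also compute read and fragment shares. A leader that is low only by fragments suggests saturation, although fragments should serve well for small clones.

The evidence is limited to one cell line and does not cover capture, so the subclones must decide my thresholds. After measuring their copy number k independently, I should recover k major sites at about 1/k each. I will also mix a single-copy subclone into the early DNA from 0 to 100%, including 50% and 75%. I will choose settings by mean squared error, look for dropout in each subclone, and hold those settings for all five stages.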